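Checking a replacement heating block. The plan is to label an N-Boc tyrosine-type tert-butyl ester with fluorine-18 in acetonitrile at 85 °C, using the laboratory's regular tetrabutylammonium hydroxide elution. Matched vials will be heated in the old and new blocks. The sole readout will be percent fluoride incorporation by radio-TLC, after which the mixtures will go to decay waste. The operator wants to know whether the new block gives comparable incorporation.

Use the regular hydroxide procedure. Heated labeling of Boc tyrosine-type esters does partly racemize them, which matters when the product will serve as a tracer or be reported as one enantiomer. Here only incorporation is read and everything is discarded. Both enantiomers run together on an ordinary TLC plate, so their ratio cannot alter the answer.

1. Bring both blocks to a set point of 85 °C and let them settle. A block that is still warming would appear to label poorly.
2. Trap the fluoride on a QMA cartridge and elute with the usual hydroxide solution. Keeping the familiar eluent lets you compare the results with routine runs.
3. Dry the fluoride by the standard procedure and redissolve it in anhydrous acetonitrile. Residual water suppresses labeling and could be mistaken for a heating fault.
4. Divide this solution among identical vials, several for each block, and add equal amounts of one precursor stock. Shared solutions leave the block as the only intended difference.
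5. Heat each vial for 5 minutes, staggering the starts, then cool and quench them all in the same way. Unequal reaction times would bias the comparison.
6. Spot each mixture on silica and develop it in the usual solvent. Check that the product is well clear of the free fluoride at the origin, so that the two can be integrated separately.
7. Scan the plates, subtract background, and calculate incorporation as 100 × product counts / total lane counts. Using a ratio removes the effect of differing spot volumes.
8. Record the mean and spread for each block, and place the vials and plates in shielded decay storage.

No chiral analysis or change of precursor is needed. Accept the new block if its incorporation agrees with the old one's within normal run-to-run variation.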